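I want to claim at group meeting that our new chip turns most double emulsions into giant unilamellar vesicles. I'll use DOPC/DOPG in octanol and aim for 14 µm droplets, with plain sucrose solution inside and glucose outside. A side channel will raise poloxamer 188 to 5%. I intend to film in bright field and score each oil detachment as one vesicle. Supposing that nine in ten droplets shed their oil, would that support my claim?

It wouldn't, because a bursting droplet sheds its oil too. My solutions have no glycerol, and under those conditions a step up to 5% can destroy nearly everything during dewetting. Other labs do manage glycerol-free 5%, and the reason for the difference is unknown, so I need evidence from this chip.

I'll put dye in the cores and a label in the lipid, then do short runs with the side channel giving either 5% or 0.1% w/v. My score sheet needs separate columns for filled oil-free vesicles and filled capped ones. If I see mostly stray oil against bright liquid, with hardly any vesicles, that's rupture.

Good yield at 5% means I keep it. Bursting in both sends me to osmolarity and handling. Bursting only at 5% means closing the side channel and taking the salt-free recipe whole: outer 0.1% poloxamer with 0.5 M glucose, inner 0.02% with 0.5 M sucrose, both pH 7.6, and 25 mg/mL 2:1 DOPG:DOPC. I'd size droplets to 1.2 channel heights and allow about 30 seconds near 1 mm/s.

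The figure I'll present is dye-retaining, oil-free vesicles per droplet made.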